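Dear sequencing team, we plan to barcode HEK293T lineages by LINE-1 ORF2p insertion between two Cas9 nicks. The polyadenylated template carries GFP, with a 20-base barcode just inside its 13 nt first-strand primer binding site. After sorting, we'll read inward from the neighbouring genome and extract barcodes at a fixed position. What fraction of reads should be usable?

Fixed-position extraction assumes that every copy begins at the same base. A copying enzyme that is attracted elsewhere, and will extend an imperfect primer, can produce several starts.

ORF2p probably does this on the poly(A) tail, putting extra bases ahead of your barcode. Deletions occur at that end too. GFP sorting lets these alleles through, and your script would drop or misread their lineages.

Budget for roughly half, though loci vary and the evidence is limited. The first-strand junction is the unreliable one with a 13 nt site, even when the opposite end is over 95% clean. Before building the library, make both binding sites about 30 nt, which should move you towards 80% without costing insertions, as 50 nt would. Send us a pilot of each junction, without a tight gel cut, so that we can measure the fraction.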